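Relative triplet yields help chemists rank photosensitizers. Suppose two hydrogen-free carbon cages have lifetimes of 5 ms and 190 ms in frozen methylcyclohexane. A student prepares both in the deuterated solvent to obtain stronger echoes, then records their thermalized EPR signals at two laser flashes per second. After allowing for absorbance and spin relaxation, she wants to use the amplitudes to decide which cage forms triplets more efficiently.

Remeasure the longer lifetime in the deuterated glass before comparing yields. Solvent deuteration can remove around 1 s⁻¹ of decay even from hydrogen-free molecules. This barely affects the 5 ms triplet but could extend the other by a third, increasing carryover between flashes and biasing the ranking. That estimate is thinly supported, so flash at 0.5 Hz, follow the echo for 1.5 s and fit the slow absorptive tail, provided spins thermalize much sooner. Collect amplitudes again at f ≤ 1/(4.6τ), which leaves about 1% surviving, and verify that halving f preserves the signal per shot.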